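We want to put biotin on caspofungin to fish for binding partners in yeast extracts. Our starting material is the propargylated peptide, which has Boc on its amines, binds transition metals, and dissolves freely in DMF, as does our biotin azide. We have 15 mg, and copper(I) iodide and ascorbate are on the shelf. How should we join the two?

Solubility is the usual worry with a lipopeptide, but both partners dissolve in DMF. I'd think more about offering a little metal catalyst to a lot of metal-binding substrate. Such a substrate can hold nearly all the catalyst and leave none to work. Boc covers your amines, but clustered hydroxyls and amides remain, so you could spend your stock and get no probe.

Protected caspofungin can fail to click at all without a copper ligand, probably for this reason, so include 2,2′-bipyridine from the start. Labs differ on this, so try a small portion first. Dissolve the peptide at about 8 mM in DMF under argon, with two equivalents of azide. As a starting guess, premix 0.2 equivalents each of copper iodide and bipyridine, and add them with 0.4 of sodium ascorbate. After two hours at room temperature, look by LC-MS for the summed mass of the two partners, and warm to 60°C if conversion is slow.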